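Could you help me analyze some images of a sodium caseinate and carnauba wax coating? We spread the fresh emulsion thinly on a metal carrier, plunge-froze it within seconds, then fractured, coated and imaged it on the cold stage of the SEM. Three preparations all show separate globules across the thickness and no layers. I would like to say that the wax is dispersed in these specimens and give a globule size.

Your reading is sound, and you can work from the images you have.

Fracture images can mislead when an emulsion has spent hours drying. Wax then has time to gather at the top and underside, forming zones that SEM relief may not distinguish from protein. That calls for stained optical sections and inspection of both faces. Your specimens were frozen within seconds of spreading and kept cold, so they had no drying period in which to stratify.

I would proceed as follows.

1. Select fields at several depths in each preparation, using a fixed rule so that you do not favor attractive areas.
2. Calibrate against the scale bar, and exclude regions obscured by frost or fracture damage.
3. Measure every clearly outlined globule, noting any clusters.
4. Report the median and spread for each preparation. Call the values apparent diameters, because a fracture does not always expose a globule's full width.

Your caption can read, "Wax globules were dispersed through the freshly spread, frozen emulsion."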